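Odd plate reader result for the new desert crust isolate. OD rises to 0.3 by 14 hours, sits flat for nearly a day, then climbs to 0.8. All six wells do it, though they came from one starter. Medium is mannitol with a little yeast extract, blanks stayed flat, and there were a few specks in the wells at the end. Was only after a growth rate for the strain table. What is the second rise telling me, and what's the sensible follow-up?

My best bet is diauxic growth: the isolate uses the yeast extract first, then takes a day to get going on mannitol. The specks make clumping or exopolysaccharide the next candidate, since either can raise OD without much new growth. A slower second organism is also possible, as crust isolates often carry companions and all six wells shared a starter. If yeast extract is your only nitrogen source, the pause could instead mark nitrogen running out, followed by polymer storage or nitrogen fixation.

First, look at material from a finished well under phase contrast, including a speck, and streak both the well and the starter on R2A and your mannitol medium. Keep the plates for two weeks. Check the individual traces too, because smooth, matching rises suggest growth, while jagged ones suggest clumps. If you find two organisms, repurify before measuring anything.

Then run one more plate for 72 hours, using starters from three separate colonies. Compare your usual medium, the same without mannitol, one with double yeast extract, and one with about 5 mM ammonium chloride added. With diauxie, omitting mannitol should remove the second rise and leave the first intact, while doubling yeast extract should roughly double the first plateau. If ammonium removes the pause, nitrogen was limiting. If the second rise vanishes in the usual medium, suspect the original starter. Fill the outer wells with water to limit evaporation, and if clumps persist, use shaken flasks and follow total protein.

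For the strain table, you probably have the number already, provided the culture is pure. Fit the natural log of blank-corrected OD against time over the straight part of the first rise, and use the three new cultures for the mean and standard deviation. Label it as the first-phase rate, with medium and temperature, and footnote the biphasic curve so nobody reads it as a rate on mannitol.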